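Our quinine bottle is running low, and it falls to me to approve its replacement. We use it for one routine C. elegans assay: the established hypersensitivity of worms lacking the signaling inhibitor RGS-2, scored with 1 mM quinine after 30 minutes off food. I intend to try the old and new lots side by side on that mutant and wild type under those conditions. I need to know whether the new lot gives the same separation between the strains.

Each number in this assay comes from worms meeting a drop and either backing up or carrying on. The fraction that backs up reflects the strain, the solution and, for this mutant, the time since food was removed.

That last factor matters when someone wants to say what the gene does. C. elegans without RGS-2, or without its relative RGS-3, avoid 10 mM quinine poorly at 10 minutes. By 30 they avoid it normally and are hypersensitive to 1 mM, while the double mutant needs about 45 to 60 minutes. For that comparison I would use both doses at 10, 30, 45 and 60 minutes.

But this bottle will serve one established assay, and I'm comparing lots under exactly its conditions. Each strain meets both solutions after the same wait, so its schedule cannot create a difference between bottles. My plan stands.

1. I'll decide beforehand how large a change in the strain difference would matter for our routine work.
2. I'll make 1 mM solutions from both lots in the same buffer and have the tubes coded, along with a tube of buffer alone.
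3. I'll move well-fed young adults onto food-free plates, staggering them so that every group is scored at 30 minutes.
4. I'll put a drop ahead of each forward-moving worm and record reversal within four seconds of contact. Each strain and solution gets at least 40 fresh animals across three days, with both lots used every day.
5. For each lot, I'll subtract the wild-type fraction from the mutant fraction. Then I'll calculate the difference between those two gaps, with a confidence interval, and compare it with my limit.

I'll run it at 1 mM and 30 minutes only. If the new lot preserves the separation within that limit, I'll approve it for this assay.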